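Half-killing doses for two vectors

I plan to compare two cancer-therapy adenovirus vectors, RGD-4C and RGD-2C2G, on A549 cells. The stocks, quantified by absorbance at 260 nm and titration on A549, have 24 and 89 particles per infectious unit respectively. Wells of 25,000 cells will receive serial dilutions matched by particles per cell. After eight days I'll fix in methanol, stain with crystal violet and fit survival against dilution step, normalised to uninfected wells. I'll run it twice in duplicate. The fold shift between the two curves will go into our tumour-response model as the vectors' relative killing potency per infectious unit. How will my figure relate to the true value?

Your dilutions are matched by physical particles, so the shift between the curves measures relative potency per particle. Your model needs potency per infectious unit. The two would agree only if the stocks had similar numbers of particles per infectious unit, and yours differ by 89/24, or about 3.7-fold.

At 100 particles per cell, for example, RGD-4C delivers about 4.2 infectious units per cell, whereas RGD-2C2G delivers about 1.1. The same factor applies at every dilution. Normalising to uninfected wells does not remove it, and repeating the experiment will reproduce it. Eight days of replication and spread will not reliably erase it either, because the half-killing dose still depends on how many cells are infected at the start.

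Suppose that the vectors kill equally well per infectious unit. RGD-2C2G would then need 3.7 times as many particles to kill half the cells, and you would enter a 3.7-fold advantage for RGD-4C that does not exist on your model's scale. If RGD-2C2G were really twice as potent per infectious unit, RGD-4C would still look about 1.9 times better, reversing the ranking. The difference between the stocks could come from preparation quality or from the peptide's effect on entry, but either way it is already counted in the A549 titres.

You can keep the experiment as planned and convert the doses afterwards. Divide the half-killing particle dose by 24 for RGD-4C and by 89 for RGD-2C2G, and then take the ratio, carrying through the uncertainty in the titres. Alternatively, match the dilutions by infectious units from the outset.

As planned, your figure will overstate the potency of RGD-4C relative to RGD-2C2G per infectious unit by about 3.7-fold, so divide that potency ratio by 3.7 before it goes into the model.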